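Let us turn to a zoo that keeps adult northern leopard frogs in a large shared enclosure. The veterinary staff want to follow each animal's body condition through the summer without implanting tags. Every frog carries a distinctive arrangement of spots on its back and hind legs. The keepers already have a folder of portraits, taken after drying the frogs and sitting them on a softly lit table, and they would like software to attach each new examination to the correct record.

Photograph these frogs under shallow water, with a second keeper gently holding the hind legs back by the ankles. Software can match any local patch of light and dark, including shadows from muscles and skin folds. Drying and soft lighting leave those shadows behind, whereas immersion largely removes them, together with gloss. The hold matters too, because seated frogs hide their leg spots and swimmers rearrange their legs constantly.

Begin with a rinse in a separate bath. Then cover the frog briefly with clean, amphibian-safe water in a container with no pattern, replacing the water if you see particles or bubbles. Its back faces up, its legs trail untwisted and not quite straight, and the keeper's fingers stay off the lower-leg spots. Screen direct light with an umbrella, disable the flash, and let the surface calm. Take in the whole animal, with the camera square to its back.

At the computer, choose your clearest picture. Skin tone can shift within weeks, so keep several exposure curves for pale through dark animals and use the one that best reveals the spots. Turn every image the same way and select all of the body and legs. A stray fingertip is preferable to lost pattern.

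Now, the support for this comes from agile frogs over short periods, so the zoo must test it on its own species. Take repeat pictures of known individuals and query a collection of realistic size containing one true match apiece. Count the matches ranking worse than k and divide by the pairs queried. That false rejection rate, at ranks 1, 10 and 20, tells keepers how far down the suggestions to look. When a match fails, see whether the software seized on shadows or the container. Finally, include some animals absent from the collection, to learn whether keepers accept matches that do not exist.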